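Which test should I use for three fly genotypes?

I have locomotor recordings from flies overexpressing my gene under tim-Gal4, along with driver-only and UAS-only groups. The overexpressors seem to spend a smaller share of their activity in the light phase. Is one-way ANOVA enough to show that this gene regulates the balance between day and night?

Data like yours arise from a cross that changes two things at once: clock cells receive your particular protein, and they take on the work of making an extra product. Both control groups lack both changes. Because unrelated proteins driven by tim-Gal4 can also alter the day/night balance, even with period and rhythm strength intact, no test on these three groups can establish specificity.

Repeat the recording with tim-Gal4 also driving lacZ and luciferase, matched to your line for background, copy number and, if possible, vector and landing site. With the outcrossed driver and three outcrossed UAS lines, you have seven genotypes. Run about 32 flies of each together through five light-dark days and at least four dark days.

From each fly's mean day (D) and night (N) activity, compute (D − N)/(D + N), and inspect both components. Now apply ANOVA with Tukey's test within each lighting condition. Your overexpressors must consistently differ from lacZ, luciferase and their parental controls, beyond any differences among UAS-only lines. If the unrelated proteins look like yours, you have no evidence of specific regulation.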